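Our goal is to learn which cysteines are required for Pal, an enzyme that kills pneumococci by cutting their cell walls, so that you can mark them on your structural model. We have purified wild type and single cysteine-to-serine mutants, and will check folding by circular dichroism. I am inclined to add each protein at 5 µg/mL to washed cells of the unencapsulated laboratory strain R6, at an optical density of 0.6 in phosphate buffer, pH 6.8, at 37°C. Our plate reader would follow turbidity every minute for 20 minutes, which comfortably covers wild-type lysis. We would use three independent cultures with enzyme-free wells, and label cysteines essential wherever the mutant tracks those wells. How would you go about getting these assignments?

Turbidity falls when cells burst and stop scattering light. Bursting follows only after enough wall bonds have been cut, so the trace is a delayed, thresholded report of catalysis. Calling a cysteine essential assumes that a flat trace means no cutting.

Misfolding could inactivate a mutant for indirect reasons, but serine is a conservative replacement and circular dichroism will catch gross changes. Settling and spontaneous autolysis could lower turbidity, but the enzyme-free wells share both, and they should be modest over 20 minutes. The missing capsule is of little concern, since R6 retains the choline-bearing wall that Pal binds and cuts, and every protein meets the same substrate.

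The single dose and short window are less secure, because they suit the wild type. The time needed to reach the bursting threshold scales roughly inversely with enzyme activity. If wild type took three minutes to produce a clear fall, a mutant retaining a tenth of its activity would take about thirty. It would track the enzyme-free wells throughout the run while steadily cutting walls, and might already have damaged cells enough to kill them. Three cultures would reproduce that flat line faithfully. A cysteine that merely helps with substrate positioning or local stability would then receive the same mark as the catalytic nucleophile, and a normal spectrum would not separate them.

Use the planned assay as a first pass, accepting clear lysis as evidence that a cysteine is dispensable. The risk of overcalling the flat mutants is real, though it is uncertain whether any will fall in that partly active range. Retest those at tenfold to twentyfold higher concentration for one to two hours, alongside enzyme-free wells and a wild-type dilution series that establishes the lowest detectable activity. Take viable counts from the same wells at the end, to catch killing without clearing. On the model, mark a cysteine as essential only if its folded mutant neither clears nor kills, stating the detection limit, and mark those with residual activity as contributing.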